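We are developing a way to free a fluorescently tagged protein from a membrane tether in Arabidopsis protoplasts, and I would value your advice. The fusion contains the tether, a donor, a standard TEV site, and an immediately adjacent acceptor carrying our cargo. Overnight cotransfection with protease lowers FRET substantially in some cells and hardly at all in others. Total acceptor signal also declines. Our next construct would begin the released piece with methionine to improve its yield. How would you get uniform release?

Patchy FRET loss like this arises when cleavage is slow enough that each cell's protease level determines how far the reaction gets. Your acceptor probably shields the adjacent site, so even a night of expression can leave most of the fusion tethered. Meanwhile, some of the released protein may be degraded. Methionine might stabilize that product, but it could also nearly prevent its formation, despite being accepted in test-tube digests.

The main remedy is to give the site room. Preserve the glycine following the cut, and add roughly ten residues of charged linker, such as one built around FLAG, before the acceptor. This can make release almost complete and protect the product too. Evaluate it as follows.

First, determine FRET efficiency E in individual protoplasts, removing bleed-through, direct acceptor excitation, and chlorophyll background. Divide E with protease by E without it to obtain R. The released fraction is about 1 − R.

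Second, run a dilution series of protease plasmid. If R is still declining at the top and cells remain scattered, you have no spare cutting capacity. A first-order model predicts a residual of R^f for a variant with relative rate f. A roughly tenfold penalty from methionine would shrink release from half the molecules to under a tenth.

Third, test the original and spacer constructs side by side at a single dose below saturation, where differences in rate remain visible.

Fourth, measure the calibrated donor-to-acceptor ratio over whole cells, since the acceptor relocates. A climb above one suggests loss of cargo, and a proteasome inhibitor can help identify the cause.

Adopt the construct when a modest dose produces uniformly near-zero R and a ratio close to one. These controls matter because the guidance derives from a handful of mammalian reporters. Proteasomal loss is not firmly established, the spacer could act through charge or distance, and whether it would rescue a methionine site is unknown.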